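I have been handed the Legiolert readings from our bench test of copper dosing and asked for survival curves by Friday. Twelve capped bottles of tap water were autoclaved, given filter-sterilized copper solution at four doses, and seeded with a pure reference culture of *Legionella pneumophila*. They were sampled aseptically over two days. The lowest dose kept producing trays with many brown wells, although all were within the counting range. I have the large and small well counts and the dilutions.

Can I take brown wells at face value? In real plumbing, other bacteria can give the same signal and saturate one outlet's trays repeatedly, even while another outlet gives true positives. There I would test random positive wells from every tray by species-specific PCR before reporting anything.

These bottles, however, were sterilized and received one pure culture, so nothing else is there to turn a well brown. I will convert the counts with the usual most probable number table, apply the dilution factors, and plot log survival against time for each dose.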